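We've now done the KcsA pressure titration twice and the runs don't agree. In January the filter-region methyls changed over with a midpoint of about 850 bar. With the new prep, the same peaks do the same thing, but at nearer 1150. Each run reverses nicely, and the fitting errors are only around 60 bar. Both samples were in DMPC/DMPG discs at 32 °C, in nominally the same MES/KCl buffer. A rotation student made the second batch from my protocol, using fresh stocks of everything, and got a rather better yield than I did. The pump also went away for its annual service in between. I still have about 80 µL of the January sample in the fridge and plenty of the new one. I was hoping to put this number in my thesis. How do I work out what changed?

My best bet is a different disc composition. At roughly 20 °C per kbar, your shift equals about 6 °C in lipid melting temperature, so these peaks may be following lipid freezing.

1. Rerun the January sample, checking its ambient spectrum first and diluting only with its original buffer. A midpoint of 850 implicates the prep, while 1150 suggests pressure calibration (or ageing), so check against an independent gauge.
2. Compare lipid content, size exclusion profiles and Laurdan melting curves of the loaded discs. An embedded protein can delay freezing by several hundred bar by disordering nearby lipids, so fewer lipids per KcsA might explain the higher midpoint, as could residual detergent. Try more Bio-Beads, then reassemble with quantified stocks.
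3. Compare pH and potassium, which both affect the filter. Ask which base adjusted the MES, and dialyse if needed.

Until this is resolved, report both midpoints, since fitting errors exclude variation between preps.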